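A mouse leg muscle, stretched for ninety minutes in oxygenated buffer containing glucose and amino acids, switches on its growth-signalling enzymes. Protein synthesis, however, does not detectably rise. It does rise in complete culture medium, possibly because of additional nutrients, although no single one has been identified.

Likewise, some strains of the yeast Malassezia furfur stay pale on a simple agar despite receiving tryptophan, their raw material for pigment. They darken on other recipes, and missing sulfur is a possible explanation. Both cases show that providing the evident inputs does not guarantee a full response.

**Worked case**

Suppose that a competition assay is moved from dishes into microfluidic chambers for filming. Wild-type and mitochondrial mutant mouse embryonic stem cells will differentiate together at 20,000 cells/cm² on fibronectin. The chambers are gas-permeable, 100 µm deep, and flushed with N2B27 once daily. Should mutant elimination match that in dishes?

The number of cells is familiar, but the provision for each has changed. Wherever that provision shrinks, a response may fail for want of one minor component.

A dish holds medium a few millimetres deep, so these chambers offer over twenty times less per cell. Their spent medium stands where the buffer and agar stood, and the response at risk is killing. It is known separately that elimination requires external proline, which represses the stress response preserving the mutants. Crowded dishes can protect losers, probably by depleting proline, and shallow chambers may do so even when sparsely seeded. Weak elimination could then be misread as resistance.

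Expect less elimination, but verify it, because chambers are an extrapolation and laboratories disagree even about dishes. Run sparse dishes alongside, with monocultures in both formats, and measure proline in the outflow. Try fewer cells and more frequent exchanges of medium containing about 0.2 mM proline. Avoid excess, as an extra 0.5 mM harms wild-type cells too. If depletion is the cause, replenishment should restore elimination by days three to four.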